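Whatever happens between preparing a target and probing it can put the target out of reach. In one common assay, lipids are dried onto a membrane and offered to a test protein. Coating the membrane with blocking protein beforehand can erase real binding, possibly by covering the lipids. Offering the test protein together with the blocker improves detection, so a seemingly neutral preliminary step affects the answer.

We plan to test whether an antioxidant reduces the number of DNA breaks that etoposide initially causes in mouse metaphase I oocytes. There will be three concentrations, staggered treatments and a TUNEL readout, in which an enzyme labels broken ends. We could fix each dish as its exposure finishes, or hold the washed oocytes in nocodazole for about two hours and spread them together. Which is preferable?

The hold stands where the blocking step stood, between making the target and detecting it. Ends that become inaccessible during the wait would go uncounted, shrinking the apparent damage and perhaps obscuring real protection. Nothing need coat them, since the chromosomes themselves can change.

Fix each dish immediately. When damaged oocytes recover without microtubules, their bivalents become disorganised, and TUNEL can fall even below that of normally repairing oocytes while damage remains, probably because breaks escape labelling. A nocodazole-only dish or a freshly damaged one won't expose this, as both damage and spindle-free recovery are required. If a hold is unavoidable, score the fraction of cruciform bivalents, measure damage by comet assay, and describe the result as damage remaining after the hold.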